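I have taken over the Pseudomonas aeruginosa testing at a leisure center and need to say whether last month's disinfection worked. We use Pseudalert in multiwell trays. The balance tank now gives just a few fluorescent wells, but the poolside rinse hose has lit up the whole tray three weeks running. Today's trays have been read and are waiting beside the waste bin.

I should save every tray and test randomly chosen glowing wells from each by P. aeruginosa-specific PCR, at BSL-2, before giving a verdict. Another organism established in the hose could keep producing that signal even if the tank's positives are real. I cannot tell whether that is happening without checking. If all chosen wells confirm, I will report the concentration with the number tested. Otherwise, I will test the remaining positives and recalculate from confirmed wells alone. The hose stays out of use meanwhile.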